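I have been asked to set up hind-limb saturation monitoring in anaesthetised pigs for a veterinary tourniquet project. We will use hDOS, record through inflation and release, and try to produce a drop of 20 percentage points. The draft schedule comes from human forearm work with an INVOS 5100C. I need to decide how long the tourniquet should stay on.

That schedule assumes the rate will carry over. In resting, healthy young human forearms, hDOS shows a fall and recovery roughly half as fast as that INVOS, or slower. The gap isn't established for pig legs, but I should check for it, or I could release far too early. I want reference values from this instrument, probe spacing and pig muscle. Failing that, I'll pilot a fixed occlusion in a few animals, confirm that the distal pulse disappears, and measure first-minute slope, minimum and recovery. I'll set the timing from those traces.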